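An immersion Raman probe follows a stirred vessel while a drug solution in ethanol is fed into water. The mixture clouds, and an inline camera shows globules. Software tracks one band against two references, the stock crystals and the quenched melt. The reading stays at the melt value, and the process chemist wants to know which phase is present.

A band's position reflects a vibration's local surroundings, which can be similar in a melt and an unmeasured polymorph. If both give position m, and crystals contribute signal fraction f, the band's mean position is (1 − f)m + fm = m. Because f cancels, position cannot reveal crystallinity. Shape cannot either, since crystallizing globules can stay round.

Order therefore needs its own measurement. Examine wet suspension and wall deposits separately over time by diffraction or polarized microscopy. Assign "amorphous" only where no order appears and the entire spectrum matches the melt.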